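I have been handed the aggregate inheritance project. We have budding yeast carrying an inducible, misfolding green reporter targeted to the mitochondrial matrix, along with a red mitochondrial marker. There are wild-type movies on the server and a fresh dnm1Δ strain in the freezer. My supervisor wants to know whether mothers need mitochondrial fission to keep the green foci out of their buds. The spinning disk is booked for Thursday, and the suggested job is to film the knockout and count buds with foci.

Where matrix aggregates end up depends on the shape of the mitochondria holding them. In dnm1Δ, fusion carries on and builds nets that concentrate aggregates. I could see normal or improved retention and wrongly dismiss fission. Dividing by inherited mitochondrial volume would not rescue me, because the foci are unevenly spread. I need cells that lack fission but keep their tubules, so strain building comes first.

1. I will make dnm1Δ fzo1Δ as my main comparison with wild type, expecting slower clustering and more buds with foci. The single knockout becomes my morphology control.
2. I will add dnm1Δ mgm1Δ, also tubular but thought to have a discontinuous matrix. If residual clustering occurs through the matrix, this strain should show almost none, and the highest inheritance.
3. DNM1 must go first, since removing fusion first fragments mitochondria and causes mitochondrial DNA loss. Ideally I will integrate the reporter last. Red-channel frames every ten seconds will let me verify tubules and absent fission.
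4. I will induce for about 90 minutes to get several foci, then follow each cell for at least 90 more. I will log focus number, mean distance from their centroid, and location in nets or tubules.
5. I will score buds receiving any focus in 150–300 cells per strain, also comparing cells with equal starting counts.
6. I will estimate diffusive encounter time as t = x²/(2D), with x the spacing and D the diffusion coefficient relative to the mitochondrion. A time well beyond the observed clustering time argues against diffusion alone.

Slower clustering plus greater inheritance would support a role for remodeling. I cannot credit fission alone, because both double mutants also lack fusion, and Mgm1 shapes cristae too. These expectations rest on one model protein in one background, so I must measure our own effect sizes.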